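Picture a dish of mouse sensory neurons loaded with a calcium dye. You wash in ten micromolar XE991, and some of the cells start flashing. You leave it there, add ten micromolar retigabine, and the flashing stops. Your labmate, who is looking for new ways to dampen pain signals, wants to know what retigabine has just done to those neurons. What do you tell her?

Many of you will say that Kv7 was blocked, so it must have hit something else. But how blocked was it? Flashing only tells you that the cells lost enough current to fire.

At this dose, Kv7.4 loses over four fifths of its current, and retigabine gets very little back. Channels containing Kv7.5 keep something like half. Double a half and you're back where you began. Do better than double and you're above baseline, with the blocker still there.

So have her find out which subunits those neurons express, using quantitative PCR backed by staining. Then she should clamp the responsive cells and measure current in vehicle, in blocker, and in both drugs. Divide the current regained by the current lost. One means full rescue, and she should also see the membrane repolarize as the flashes cease.

Labs don't all agree on this, so she needs to test it in her own neurons. If she verifies that almost no Kv7 current remains and retigabine still works, then she has reason to go after calcium channels.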